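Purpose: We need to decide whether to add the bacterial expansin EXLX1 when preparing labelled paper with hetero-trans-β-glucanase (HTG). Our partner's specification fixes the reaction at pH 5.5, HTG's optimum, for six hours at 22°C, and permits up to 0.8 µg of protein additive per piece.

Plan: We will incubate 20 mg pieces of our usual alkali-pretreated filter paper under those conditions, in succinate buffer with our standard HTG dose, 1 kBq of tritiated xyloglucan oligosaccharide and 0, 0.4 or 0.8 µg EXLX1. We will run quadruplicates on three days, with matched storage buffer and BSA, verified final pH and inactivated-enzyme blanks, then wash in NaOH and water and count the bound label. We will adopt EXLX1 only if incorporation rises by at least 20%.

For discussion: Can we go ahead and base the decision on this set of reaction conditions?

Our top dose of EXLX1 is small beside the paper it has to act on. At about 23 kDa, 0.8 µg is roughly 35 pmol, or one part in 25,000 of the paper by weight, which probably covers only a small fraction of the accessible cellulose. We could therefore see no benefit even if a larger dose would help. Likewise, an expansin might do more at another pH, or speed up an early phase that no longer shows at six hours. Those possibilities would matter if we were asking whether EXLX1 can ever stimulate HTG, but our partner has fixed the dose limit, pH, time and temperature, so we couldn't use a gain found elsewhere.

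The signal should be ample. Each piece receives 60,000 disintegrations per minute, so even 2% incorporation gives 1,200. Tritium counts inefficiently on paper, but at 10% efficiency we would still collect over a thousand counts in ten minutes, with an error near 3%. If replicate pieces vary by 10%, twelve per dose would put the standard error of a difference at around 4%, provided the effect is similar across days. That should distinguish a 20% rise from no change. If HTG alone used up most of the label, there would be little room for improvement, but that would be a valid reason to leave the additive out.

A false benefit is the other concern. Less than a microgram of protein can protect a dilute enzyme from loss on surfaces, but the BSA comparison will show whether any protein would do as well. Matched storage buffer and the final pH check deal with anything carried in from the stock. Trapped oligosaccharide could rival a weak signal even if only 1% stayed behind, but the NaOH and water washes should remove it, and the inactivated-enzyme blanks will measure what remains.

We can be confident that this comparison answers our practical question, because it uses our own paper and HTG dose under the only conditions we are allowed to run. We should go ahead as planned and apply the 20% rule.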